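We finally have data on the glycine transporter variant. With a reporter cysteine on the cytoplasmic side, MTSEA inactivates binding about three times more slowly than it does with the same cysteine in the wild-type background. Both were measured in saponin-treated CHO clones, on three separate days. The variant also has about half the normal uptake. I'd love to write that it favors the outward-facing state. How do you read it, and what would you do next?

Your result fits an outward-facing bias, but the clones could also differ in saponin permeabilization, which repeat days wouldn't reveal. Poor access can make even MTSEA appear to react slowly. Halved uptake could simply reflect lower surface expression.

1. Repeat the rates in washed membranes from both clones, ideally adding independent clones. A persistent threefold difference rules out unequal permeabilization. If you stay with cells, first titrate saponin in each clone until inactivation stops increasing, checking that binding survives saponin alone.
2. Test an extracellular reporter cysteine with MTSET in intact cells. Faster reaction in the variant would be your strongest evidence.
3. Compare rates with and without sodium, glycine or a conformation-selective inhibitor. Convergence when both are driven into the same state argues against a local effect on the cysteine.
4. Normalize uptake to surface biotinylation, and measure Km and Vmax.

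If the difference survives step 1, I'd write that "the cytoplasmic reporter reacted about threefold more slowly, consistent with reduced occupancy of inward-facing states."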